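Dear student,

Anyone who builds a gene trap expects its RNA to be spliced as drawn, joining a host gene to a fluorescent reporter. Sometimes the cell chooses a later splice site and drops the sequence that the primers were meant to find. The reporter shines while the PCR stays blank.

Something comparable happens in developing mouse heart. Standard antibodies to vinculin stain the protein at cell adhesions, yet overlook a phosphorylated version in the cytoplasm, perhaps because it folds differently. In each case, a working probe meets a version of its target that it cannot recognise.

Now for your question.

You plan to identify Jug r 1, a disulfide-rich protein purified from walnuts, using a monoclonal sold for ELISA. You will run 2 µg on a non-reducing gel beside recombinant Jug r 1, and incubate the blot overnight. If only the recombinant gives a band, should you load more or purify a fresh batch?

Both options assume that your probe can see the walnut form. Your recombinant resembles the intended transcript, or the vinculin at adhesions, whereas the natural protein might be the version that escapes. You could spend weeks replacing a good preparation.

I can only suspect this for walnut. With peanut, though, monoclonal 1C4 detects non-reduced recombinant Ara h 2 and can entirely miss the natural protein from roasted nuts until it is reduced. No one knows why. So although the gene trap needs new primers, you may need only another buffer.

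Some antibodies do depend on disulfides, so try both ways. Heat each protein at 95 °C for 10 minutes with and without 75 mM DTT, and run 2 µg per lane in separated groups. Check a duplicate with Coomassie, and keep the condition that reveals the walnut band. If neither does, try a polyclonal before repurifying.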